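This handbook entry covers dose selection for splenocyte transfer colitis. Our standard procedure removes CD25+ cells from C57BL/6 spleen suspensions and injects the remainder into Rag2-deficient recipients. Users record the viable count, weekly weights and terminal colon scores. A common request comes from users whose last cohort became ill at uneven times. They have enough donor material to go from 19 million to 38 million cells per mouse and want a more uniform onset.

Do not simply double this preparation, because doing so can prevent colitis. Regulatory T cells (Tregs) are rebuilt after transfer, so an unchanged starting ratio does not guarantee an unchanged outcome.

1. Convert percentages into cell numbers. Stain the depleted suspension for CD4, CD25, Foxp3 and CD19, and calculate subset dose = total viable cells × subset fraction. At 16% CD4+CD25− cells, the two doses supply about 3 million and 6 million.

2. Check for the protective combination. It consists of a large conventional CD4 pool (about 6 million), B cells (10 million suffice) and residual CD25−Foxp3+ cells (about 1% of CD4 cells suffices). B cells allow Tregs converted from conventional cells to accumulate. A doubled spleen preparation can easily supply all three.

3. Keep the dose near 3 million CD4+CD25− cells. This is the most important step, and it usually means about 20 million splenocytes. At twice that, most recipients may never reach endpoint.

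4. Remove B cells or purify CD4 cells if more T cells are essential. Purified CD4 cells still cause colitis at 6–10 million. Removing Foxp3+ cells with a reporter also abolishes protection, but mice may die before four weeks.

5. Pilot every change alongside the standard dose, and take colons around day 28. The figures above have a narrow evidence base, the range between them is uncharted, and microbiota or depletion efficiency may alter them. A fixed date avoids waiting indefinitely on healthy mice.

6. Bleed on days 14 and 28 and measure Foxp3+ cells among CD4 cells. Groups may diverge by the first bleed. At the second, treat roughly 3–4% in disease and 8–9% in protection as loose guides.

7. Confirm apparent protection by histology. Mice can gain weight and carry many Tregs while severely inflamed. Congenic markers let you track converted Tregs, whose shortage the total frequency can hide.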